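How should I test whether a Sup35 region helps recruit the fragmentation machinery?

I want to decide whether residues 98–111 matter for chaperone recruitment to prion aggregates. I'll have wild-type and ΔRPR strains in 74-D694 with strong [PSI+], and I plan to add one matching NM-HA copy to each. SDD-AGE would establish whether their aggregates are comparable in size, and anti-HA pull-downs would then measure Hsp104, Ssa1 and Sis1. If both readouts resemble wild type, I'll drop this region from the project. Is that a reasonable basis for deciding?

You could end up dropping a region that matters. ΔRPR slightly enlarges Sup35 aggregates, but matching NM-HA removes the difference from wild type, even as one native-promoter copy. The ΔRPR fragment also binds more chaperones than its full-length counterpart, so it is a poor stand-in for your pull-downs. That extra binding might offset a fragmentation defect. Alternatively, the shorter subunit might directly alter aggregate mass, packing or growth. The procedure is the same in either case.

1. Establish size with no tracer present. Compare the two strains by SDD-AGE with anti-Sup35, at matched Sup35 levels and from independent cultures. Everything else is judged against this result.

2. If the shift is small, give those strains 12 hours in 3 mM guanidine hydrochloride, wash it away and count heritable seeds as they recover. ΔRPR has a defect here that ordinary steady-state counts miss.

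3. For pull-downs, integrate full-length Sup35 bearing three HA epitopes between M and C, matched to each strain's allele. As this is an extra copy, confirm that it reproduces step 1.

4. Pull down with anti-HA and blot for your three chaperones. With the full-length tracer, ΔRPR shows reduced binding of all three.

5. Express binding relative to aggregated Sup35, since the mutant leaves more protein soluble. Heat equal aliquots in SDS at 53°C and 100°C, and measure the Sup35 entering an SDS gel. The aggregated fraction is roughly (signal at 100°C − signal at 53°C) / signal at 100°C.

You can test any fragment you want to retain by running both alleles, with and without it, on one anti-Sup35 gel over repeated cultures. It passes for sizing only if a reproducible tracer-free shift keeps its direction and approximate size. Passing wouldn't validate binding measurements.

Decide the region's future from the untagged sizes and the normalized full-length pull-downs.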